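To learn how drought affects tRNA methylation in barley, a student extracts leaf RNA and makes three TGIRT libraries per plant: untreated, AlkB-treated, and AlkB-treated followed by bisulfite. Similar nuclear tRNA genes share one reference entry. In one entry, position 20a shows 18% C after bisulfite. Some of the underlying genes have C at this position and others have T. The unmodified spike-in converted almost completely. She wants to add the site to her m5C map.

Data like these arise when reads from several genes are counted together, so a C can come from protected cytosine or from miscopied uridine. TGIRT often reads acp3U, a D-loop uridine modification that AlkB leaves intact, as C.

**Does the clean spike-in validate the site?**

No. It tests conversion, but contains no modified uridine to be miscopied.

**How should she test the 18%?**

She should identify each read's gene from other positions, never from 20a. The AlkB-only library then gives the C-encoding share, f, and the rate, e, at which U-encoding members read as C. Uridine alone contributes about (1−f)·e. Supposing f were 0.6 and e were 0.45, that would explain all 18%, and correcting for dilution would turn it into a fictitious 30% methylation. She must measure her own rates.

**When can the site go on the map?**

It qualifies if retention clearly exceeds that contribution or persists in reads assigned to C-encoding genes. Failing that, she should omit it and describe likely misincorporation at a modified uridine, with acp3U as an unconfirmed explanation.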